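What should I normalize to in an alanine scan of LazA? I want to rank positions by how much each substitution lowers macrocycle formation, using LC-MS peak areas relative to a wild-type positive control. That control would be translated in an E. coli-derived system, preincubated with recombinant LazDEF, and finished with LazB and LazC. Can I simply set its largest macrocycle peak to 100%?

The LazDEF preincubation means your largest peak will be underdehydrated Ser10-lactazole, so every ratio would rest on the wrong compound. Postponing LazC further gives mostly an overdehydrated ring instead.

Give wild-type LazA all five enzymes, Streptomyces tRNA-Glu and its synthetase in a single initial addition, which keeps these species under 1%. Mutants may or may not respond similarly, so inspect each expected mass ±18 Da and compare all three schedules before calling a position essential. Set your 100% using the single-addition control's m/z 701.20 peak, verified against authentic lactazole A.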